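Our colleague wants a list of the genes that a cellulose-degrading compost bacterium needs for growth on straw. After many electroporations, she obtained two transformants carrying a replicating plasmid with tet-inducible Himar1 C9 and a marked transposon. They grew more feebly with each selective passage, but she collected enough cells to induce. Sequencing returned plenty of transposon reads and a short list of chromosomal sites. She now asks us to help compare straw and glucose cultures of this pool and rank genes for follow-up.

The ranking should wait, because a gene with no mutants in the starting pool cannot show depletion on straw. The main problem is the declining donor strain. Leaky C9 expression may excise the transposon or disrupt essential genes before induction. Losing a fraction p of cells per generation leaves a relative yield of (1 − p)^g after g generations, and stronger induction cannot recover those cells. I would rebuild the library as follows.

1. Change the enzyme to Himar1 E137K, with wild-type glutamine at position 131. This is the most important decision. She needs the most active enzyme the strain can carry throughout production, and she can offset lower activity by inducing more cells. Reserve Q131R alone and wild type as weaker fallbacks.

2. Keep the tet promoter and add a theophylline riboswitch, favouring low background over peak expression.

3. Passage new transformants under selection beside an empty-vector strain for at least the full production period. If they decline while transposon-only and transposase-only controls thrive, lower activity or translation again. This design survives passage and produces insertions in Chlamydia, but it needs checking in her isolate, and premature transposition remains an inferred cause.

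4. Test each inducer alone and both together. The riboswitch may just dampen translation without responding usefully to theophylline.

5. Expand, induce and sequence, including an uninduced sample. Count unique transposon-chromosome junctions, since her abundant reads could mostly come from retained plasmid. Compare independent transformants to tell whether recurring sites are hotspots or clones that arose early.

6. Pool independent inductions until unique sites plateau at adequate sequencing depth.

She can then split the pool between straw and glucose in replicate and rank genes by depletion on straw. Genes with too few starting insertions should be reported as unassessed.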